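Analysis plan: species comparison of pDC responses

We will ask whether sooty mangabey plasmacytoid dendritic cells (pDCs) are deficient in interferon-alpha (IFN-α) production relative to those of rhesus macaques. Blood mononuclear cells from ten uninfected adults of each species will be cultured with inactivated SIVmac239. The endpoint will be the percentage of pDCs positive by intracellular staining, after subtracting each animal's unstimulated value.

Both species induce IFN-α mRNA within two hours, but mangabey levels subside sooner. Late secretion blocking may reduce staining in both, and processing delays may blunt mangabey responses, although support for either is only anecdotal.

We will therefore stimulate promptly with matched handling, add brefeldin A (10 µg/ml) at two hours, and stain at 18 hours. Weak staining will trigger split draws from several animals per species, processed immediately or four hours later and blocked at two, four or eight hours. We will conclude deficiency only if weakness persists across animals with prompt processing and the best block time.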